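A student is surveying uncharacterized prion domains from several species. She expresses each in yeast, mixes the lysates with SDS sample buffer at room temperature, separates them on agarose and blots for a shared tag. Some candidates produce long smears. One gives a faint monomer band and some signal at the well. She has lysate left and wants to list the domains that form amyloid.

**Question 1. What should she do before rejecting the candidate without a smear?**

She should split every gently cleared lysate in buffer containing 1% SDS, boil half for about 7 minutes and keep half at room temperature. She should then run the halves side by side. Some amyloids enter the gel only after boiling, possibly because heat fragments very large assemblies. The evidence comes from one ortholog, so she must test her own constructs individually.

**Question 2. Which outcomes would count as evidence of amyloid?**

A polymer smear in either lane counts, whether boiling removes it, leaves it or reveals it. Insisting on collapse to monomer, as familiar yeast prions show, would discard the most resistant amyloids. Monomer alone in both lanes means none was detected under those conditions.

**Question 3. What would make a smear in a boiled lane convincing?**

A known heat-sensitive amyloid boiled alongside it should collapse, showing that heating was adequate. Because detergent resistance does not prove structure, she should also seek cellular assemblies that bind thioflavin T and resist 1,6-hexanediol.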